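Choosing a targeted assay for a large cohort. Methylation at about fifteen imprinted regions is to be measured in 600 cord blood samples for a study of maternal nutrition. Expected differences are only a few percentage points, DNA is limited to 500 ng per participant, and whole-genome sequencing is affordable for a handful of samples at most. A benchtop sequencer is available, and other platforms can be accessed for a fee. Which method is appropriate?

I would use multiplexed bisulfite amplicon sequencing on your benchtop instrument. It covers fifteen regions cheaply, needs little DNA, and gives enough depth to detect small group differences.

- Convert about 250 ng per participant, keeping the rest for repeats.
- Design amplicons of 150 to 250 bp, avoiding CpGs and common SNPs under the primers.
- Run two or three primer pools in duplicate, with 20 to 30 ng of converted DNA per reaction, then add dual indexes. Extra reads cannot compensate for too few starting molecules.
- Aim for 1,000 to 2,000 reads per amplicon per replicate, with 10 to 20% PhiX to offset low base diversity.
- Randomize exposure groups across plates, include a common control DNA on each, and check conversion at non-CpG cytosines.

Pilot about 24 samples alongside 0, 25, 50, 75 and 100% methylated standards to reveal PCR bias and confirm that duplicates agree within about two points.

Pyrosequencing is better for a handful of regions or for validating hits, but fifteen separate assays would stretch your DNA. EPIC arrays make sense if you also want genome-wide discovery, provided the probes cover your regions. Hybrid capture becomes attractive for much larger panels.

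Obtain blood counts if possible, including nucleated red cells, because cell composition can shift cord blood methylation as much as your expected effect.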